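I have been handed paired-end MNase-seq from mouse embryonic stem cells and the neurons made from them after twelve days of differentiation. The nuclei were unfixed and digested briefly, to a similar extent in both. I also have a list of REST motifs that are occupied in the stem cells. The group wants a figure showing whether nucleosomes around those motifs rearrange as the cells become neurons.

My reflex is to keep everything from 130 to 200 bp. But bound REST sites can yield fragments of about 122–137 bp, so I could count REST as a nucleosome and mistake its departure for eviction.

I need two tracks: 122–137 bp for the centre, and 162–188 bp for flanking nucleosomes, many of which retain linker after brief digestion. Dropping 138–161 bp sacrifices the familiar 147 bp reads, but buys separation.

Labs disagree about the central particle, so I'll first plot length against midpoint distance from the motif in the stem cells, and put my nucleosome minimum above where the central cluster fades. Both conditions get those limits. I'll count midpoints in 10 bp bins, smooth over three, and divide each track by its regional mean. Then I'll cluster sites on stem-cell central signal and follow the same groups into neurons.

Surviving arrays won't prove REST stayed. Before naming the particle or claiming loss, I need REST ChIP at both stages and H3 ChIP after light and heavier digestion, since fragile nucleosomes may contribute, as they may at CTCF sites.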